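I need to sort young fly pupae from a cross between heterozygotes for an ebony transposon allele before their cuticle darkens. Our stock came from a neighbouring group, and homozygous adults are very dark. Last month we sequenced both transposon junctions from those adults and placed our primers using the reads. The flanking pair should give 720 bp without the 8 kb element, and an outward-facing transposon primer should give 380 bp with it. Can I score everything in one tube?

Yes, use all three primers together. Such assays fail when the annotated insertion is not where expected, as can happen with exon 2 of e^1. Experience differs among laboratories, so each stock needs checking, but your junction sequences already establish your insertion's position.

Keep the extension too short to cross 8 kb. Score 720 bp alone as wild type, 380 bp alone as homozygous mutant, and both as heterozygous. Include a water blank and single pupae of each known genotype, making sure the heterozygote shows both bands. You have no reason to switch alleles.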